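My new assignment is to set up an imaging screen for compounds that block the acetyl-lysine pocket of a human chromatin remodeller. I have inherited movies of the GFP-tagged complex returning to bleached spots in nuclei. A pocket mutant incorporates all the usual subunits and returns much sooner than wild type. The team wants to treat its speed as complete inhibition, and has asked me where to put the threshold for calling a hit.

Before setting any threshold, I must test whether the mutant still holds its slow nuclear partners. I will affinity-purify both complexes, blot for known endogenous partners that bind outside the pocket, and compare partner signal per recovered complex across replicates.

Having every subunit does not answer this. A substitution can spare assembly yet break an outside contact, making a complex several times faster. If that happened here, even a perfect pocket blocker might never reach my threshold, and I would discard good compounds.

I will also measure acetyl-peptide binding and pocket-dependent function in our exact construct, and put an independent mutant through the same checks. An unchanged speed tells me nothing if the pocket still works.

If binding-dead mutants keep their partners and move fast, I can set the threshold between their distribution and that of wild type. If verified mutants disagree, I will suspect an extra defect in the fast one. If they move normally, the pocket probably contributes little to mobility, and the screen needs a direct binding readout.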